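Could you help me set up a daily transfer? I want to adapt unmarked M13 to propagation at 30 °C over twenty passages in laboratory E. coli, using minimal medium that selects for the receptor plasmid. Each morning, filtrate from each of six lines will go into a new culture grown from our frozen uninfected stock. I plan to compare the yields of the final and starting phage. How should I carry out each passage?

Use an ordinary phage passage. M13 can disappear when the infected bacteria themselves are diluted onward day after day with no fresh hosts. You are transferring filtrate onto uninfected stock cells, so your phage meets a new susceptible population daily and needs no extra supplement of hosts.

1. Each evening, start an uninfected culture from the frozen stock in your selective medium. Keep it away from the phage work.
2. Next morning, dilute it and grow it to early exponential phase at 37 °C, which favours production of the F pili that M13 uses for entry. Use the same cell density every day.
3. Spin down the previous day's six cultures and pass each supernatant through its own low-binding 0.22 µm filter.
4. Divide the new host culture among seven tubes. Add a fixed amount of each filtrate, such as one thousandth of the culture volume, to its own tube. Give the seventh sterile medium as a contamination control.
5. Shake the tubes at 30 °C for the same period at every passage.
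6. Refrigerate the leftover filtrates as backups, and archive aliquots every few passages, including the starting phage.
7. Titre at regular intervals by spotting 2 µl of tenfold dilutions on a 0.7% LB agar overlay containing 200 µl of uninfected culture. Include the control tube. Adjust the transfer volume if you need a steadier phage input.

At the end, grow fresh stocks of the starting and evolved phage side by side. Infect portions of one host culture with equal numbers of plaque-forming units, incubate replicates at 30 °C, and titre them after the same interval.

Because yesterday's bacteria are discarded each morning, host adaptation cannot accumulate across passages and confuse that comparison. Go ahead with the filtrate transfers as you planned them.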